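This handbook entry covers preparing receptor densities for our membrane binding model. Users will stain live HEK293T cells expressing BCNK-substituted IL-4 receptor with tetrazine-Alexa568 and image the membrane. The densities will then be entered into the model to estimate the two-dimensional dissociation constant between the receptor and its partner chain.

1. Stain on ice for five minutes at 1.6 µM. Higher doses can harm cells, and prolonging or warming gives diminishing returns.
2. Check your own yield, because labs' results differ. At one site on this receptor, labeling slows steeply after 1-2 minutes, missing roughly 80% of copies.
3. Include cytoplasmic eGFP as a reference. Divide membrane signals by molecular brightness from fluorescence correlation spectroscopy, using BCNK-reacted dye because tetrazine quenches.
4. Compute the labeled fraction, 0.8 × dye/eGFP, which accounts for nonfluorescent eGFP.
5. Divide densities by the fraction for that ligand state before fitting, since undercounts distort the constant.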